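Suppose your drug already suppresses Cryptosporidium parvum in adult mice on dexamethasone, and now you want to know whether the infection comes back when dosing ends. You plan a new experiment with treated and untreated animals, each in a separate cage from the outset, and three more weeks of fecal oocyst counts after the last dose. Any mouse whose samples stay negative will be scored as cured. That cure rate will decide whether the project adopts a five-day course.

Those cages could hand you false cures. Kept alone, something like two in five mice may never shed detectably even without treatment, and overall output can drop tenfold or so. So house them in fours, randomize and analyze by cage, and separate each marked mouse for just ten minutes to collect pellets. Cagemates might reinfect one another, so judge recurrence by cage too. We have only thin evidence on the size of this housing effect. Before you call anything a cure, check that your untreated animals shed reliably throughout follow-up.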